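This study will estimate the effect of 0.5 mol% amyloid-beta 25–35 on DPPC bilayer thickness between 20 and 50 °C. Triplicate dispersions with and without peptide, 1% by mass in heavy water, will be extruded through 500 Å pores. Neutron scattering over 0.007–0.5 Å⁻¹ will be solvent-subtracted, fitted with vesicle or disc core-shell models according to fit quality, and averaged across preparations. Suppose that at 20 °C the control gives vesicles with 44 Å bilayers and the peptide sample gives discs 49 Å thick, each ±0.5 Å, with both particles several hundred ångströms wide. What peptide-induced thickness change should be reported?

We have two thicknesses from two geometries, so let's ask whether switching models could create 5 Å. Overall shape mainly controls the low-q scattering. Thickness comes from the fall-off and minimum at roughly 0.05–0.2 Å⁻¹, well within our range. At that scale, a vesicle and a disc several hundred ångströms wide both look like flat sheets, and the models already account for curvature and finite size. We would need an error above 10%, whereas we would roughly expect an ångström or less, provided thickness and contrast are defined alike in both fits.

Next we consider what else the ingredients do. Heavy water shifts DPPC's melting point slightly, but at 20 °C we are about 20 degrees below it, and both samples share the solvent. The peptide adds under 1% to the membrane mass, worth roughly 0.3 Å, and its counterions are only around 0.1 mM. Neither can directly supply the difference.

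Extrusion could lose some lipid on the filter, but that changes the intensity scale without moving the minimum. It also forces gel-phase lipid into curved vesicles, so opening into discs may let the chains pack better or tilt less. That would be real thickening brought about by the peptide.

We should report an increase of 5.0 ± 0.7 Å at 20 °C, about 11%, combining the stated errors as independent. We should add that it accompanies a vesicle-to-disc transition, and that it applies to this temperature rather than the whole range.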